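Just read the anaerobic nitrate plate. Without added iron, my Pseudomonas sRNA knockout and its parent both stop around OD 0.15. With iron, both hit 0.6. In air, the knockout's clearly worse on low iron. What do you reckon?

My best bet is that both strains hit the same iron-limited ceiling, which hides any benefit of the sRNA. If it's PrrF-like, it helps in air by cutting back dispensable iron proteins. On nitrate, growth depends on iron-rich denitrification enzymes, so there may be little to spare. For now, you can say there's no difference in final yield at this iron level.

I'd consider three explanations, in this order:

- The limitation is too severe to separate them. Try 0, 0.1, 0.3, 1, 3 and 10 µM added iron alongside your usual dose. A gap at intermediate levels would support this. Record full curves, since endpoints miss differences in lag and rate.
- The sRNA is poorly induced, or its important targets are mostly aerobic. In P. aeruginosa on nitrate, omitting iron can stall growth while barely inducing PrrF. That may not hold for your strain, so measure your sRNA and a known target with and without iron, harvesting before the plateau. If the target falls on low iron only in the parent, the regulation still works.
- Nitrite is stalling both. Low iron can restrict nitrite reduction, so run a Griess test on diluted supernatant, from today's plate if you still have it. If nitrite is at millimolar levels and higher than with iron, try less nitrate and buffer near pH 7.5, where it's less toxic.

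I'd do the quick nitrite test first, then run the titration in air and anaerobically from the same washed, low-iron precultures, with three biological replicates starting near OD 0.01. Leave the plates and medium in the anaerobic atmosphere for at least a day beforehand, because plastic releases oxygen. Once growth stalls, add iron to spare wells, where renewed growth would confirm that iron is the limit.

If the sRNA barely rises, compare the strains from iron-replete precultures with and without 10 to 20 µM calprotectin, in medium with 5 µM Fe(II) and 1 mM calcium. This protein binds Fe(II) and can induce PrrF while allowing growth, though it also binds zinc and manganese.

If the curves overlap even with the sRNA induced, while the aerobic defect repeats, you have good evidence for a phenotype that depends on respiratory mode. A 1:1 competition over several transfers would then be the most sensitive test for a small remaining cost.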